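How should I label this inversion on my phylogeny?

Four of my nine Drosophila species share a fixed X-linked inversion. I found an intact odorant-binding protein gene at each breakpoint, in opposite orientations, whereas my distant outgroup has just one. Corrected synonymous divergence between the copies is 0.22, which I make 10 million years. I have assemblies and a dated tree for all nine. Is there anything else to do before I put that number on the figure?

Best answer: Both of your copies are intact genes, which suggests that they may once have been a tandem pair. An inversion breaking between them would carry one to the far end and flip it. The result resembles repair of staggered breaks, where duplication and inversion happen together, but the copies could be much older than the inversion.

Your outgroup cannot decide this, since the gene could have duplicated after it branched off. Nor should you favor one event merely because it is simpler. Breaks between duplicates are too common for that, although the evidence is too limited to give a frequency. Check your own case as follows.

1. Most importantly, mark the four carriers on your tree. The inversion arose between their common ancestor and their split from the nearest noncarriers.
2. Align the two breakpoints with each other and with the uninverted region, including noncoding DNA. Shared intergenic sequence and truncated or decayed genes favor staggered breaks.
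3. Build a gene tree with neighboring family members and outgroup genes. Also inspect your closest uninverted species, where adjacent copies would be strong evidence that duplication came first.
4. Calculate T = K/(2r) with its uncertainty, where K is corrected divergence and r is the per-lineage neutral rate, about 0.011 per site per million years. Use synonymous sites for intact genes and noncoding sites for duplicated segments. Your 0.22/0.022 gives 10 million years for the duplication.
5. Use that for the inversion only if it fits the bracket and the structure indicates staggered breaks. If it is clearly older, draw the inversion as the bracket and mark the duplication separately.
6. If neither bracket nor structure can be resolved, write "no older than approximately 10 million years."

Gene conversion continuing after the inversion would invalidate that maximum, and ancestral polymorphism can make an inversion older than its bracket. Keep flanking transposons out of the calculation, since they have their own histories.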